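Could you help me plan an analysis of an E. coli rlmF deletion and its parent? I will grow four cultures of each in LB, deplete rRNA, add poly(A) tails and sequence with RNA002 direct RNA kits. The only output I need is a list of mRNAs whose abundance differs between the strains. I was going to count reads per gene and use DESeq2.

Your plan is right. Nanopore data need extra care when a missing modification call is read as a lost modification. ELIGOS can miss RlmF's target, 23S A1618, even in wild-type E. coli, and since labs get different results, anyone scoring that site should test their own parent first. Your list depends only on how many reads map to each gene, so no modification call enters it. Align with minimap2, count confidently assigned reads, and give DESeq2 the raw counts from all eight cultures. Report fold changes for genes passing a 5% false discovery rate.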